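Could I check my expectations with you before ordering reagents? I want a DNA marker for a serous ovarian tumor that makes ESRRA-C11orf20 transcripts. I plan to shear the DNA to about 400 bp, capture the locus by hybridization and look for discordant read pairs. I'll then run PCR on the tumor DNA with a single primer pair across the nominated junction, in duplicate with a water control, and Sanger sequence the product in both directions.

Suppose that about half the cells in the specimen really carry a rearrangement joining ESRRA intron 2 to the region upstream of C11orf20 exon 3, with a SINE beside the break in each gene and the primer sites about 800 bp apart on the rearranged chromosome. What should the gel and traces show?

Let's draw both chromosomes first. Normally C11orf20 lies just upstream of ESRRA in the same orientation, so our forward primer in ESRRA and reverse primer in C11orf20 point away from each other and give no exponential product. On the rearranged chromosome they face each other across 800 bp. If half the cells carry one copy, 20 ng of DNA gives us roughly 1,500 templates, which is plenty. We should use unsheared DNA, since few 400 bp library fragments would span both sites.

Now, could the SINEs manufacture a junction? A strand that stops inside one repeat can anneal to the other and be extended, making a chimera from normal DNA. To confuse our traces, such chimeras would have to rival the true product. But they need a rare mispriming event to get started, while our real templates amplify from the first cycle. With primers in unique sequence and moderate cycling, the real junction should win easily. This artifact matters more when we test samples of unknown status, and water cannot reveal it, so matched normal DNA belongs alongside.

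The repeats could also affect the reading. If they are Alus with long A tails inside the amplicon, polymerase slippage can blur a trace beyond the tail. That is fairly common, but reading from both ends usually recovers the sequence. We would need an internal primer or a cloned product only if two such tracts bracket the junction.

So we expect one band at about 800 bp in both tumor reactions, with an empty water lane and no second band from the normal allele. The traces should agree on a single sequence running from ESRRA intron 2 into the region upstream of C11orf20 exon 3, without mixed peaks from the unrearranged cells. If the break falls in sequence shared by both sides, we can place it only within that identical stretch. The plan is sound to order for.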